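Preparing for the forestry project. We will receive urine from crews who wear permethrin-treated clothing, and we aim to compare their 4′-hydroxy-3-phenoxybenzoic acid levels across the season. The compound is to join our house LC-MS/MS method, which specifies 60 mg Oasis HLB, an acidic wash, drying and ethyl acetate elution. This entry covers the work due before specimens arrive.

1. Test 30 mg Bond Elut Plexa alongside HLB. Plexa recovers this metabolite fully, while HLB loses about 90%, perhaps through tight binding or perhaps through leftover water hindering elution.
2. Include the whole panel, because 5-hydroxy-imidacloprid shows that the ranking can reverse.
3. Double HLB's wash and eluent to match its bed.
4. Per sorbent, spike three pooled urine aliquots before extraction and three after elution, before evaporation. The before/after area ratio, times 100, isolates percent recovery.
5. Adopt Plexa for this project unless it loses a higher-priority target.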